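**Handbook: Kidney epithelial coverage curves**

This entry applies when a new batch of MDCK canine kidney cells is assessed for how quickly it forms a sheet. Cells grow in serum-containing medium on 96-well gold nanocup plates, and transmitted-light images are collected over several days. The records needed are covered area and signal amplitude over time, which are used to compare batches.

A hurried run on untreated gold can fail a good batch, because sparse or poorly spread cells put little material within the sensor's short reach.

1. Compare polyethyleneimine (PEI) with bare gold, poly-L-lysine and collagen IV. Its positive charge favours attachment, but the support comes from Caco-2 cells and laboratories disagree, so verify it for MDCK.
2. Titrate PEI over 0–1,000 µg/mL, expecting to start near 100 µg/mL. Keep the lowest dose giving saturated, reproducible signals and healthy cells.
3. Apply 50 µL of sterile solution for two hours at 37°C, including blanks, then wash twice with sterile water. Residual free PEI is toxic.
4. Read a baseline in warm, cell-free medium, because film and medium both shift the optical response.
5. Try densities around 20,000 cells per 100 µL well, adjusted for well area. Half that number risks patchy signals.
6. Image every quarter hour for 72 hours, subtracting mean cell-free background from each pixel. Stain afterwards to confirm coverage, which does not itself demonstrate tight junctions.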